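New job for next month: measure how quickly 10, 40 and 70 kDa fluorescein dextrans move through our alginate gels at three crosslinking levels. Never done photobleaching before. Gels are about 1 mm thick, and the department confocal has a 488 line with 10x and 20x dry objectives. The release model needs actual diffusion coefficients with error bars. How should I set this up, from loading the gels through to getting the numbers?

Use spot FRAP with a fit to the spatial bleach profile, which gives absolute diffusion coefficients and tolerates recovery during the bleach.

1. Soak gels in about 0.5 mg/mL dextran for 48 hours in the dark, checking that fluorescence is uniform with depth. Use pH 7.4 HEPES saline with about 2 mM calcium, since phosphate weakens calcium alginate.
2. Seal each gel in a glass-bottom dish with a little loading solution, at your release temperature.
3. Use the 10x, whose low aperture bleaches a near-cylindrical column, and focus about 100 µm deep.
4. Take ten pre-bleach frames, then bleach a 50 µm diameter disc by 30 to 50% at full power, as briefly as possible.
5. Image a field about 400 µm wide at low power, every 0.2 seconds for one to three minutes, extending this for slow gels.
6. Normalise to the pre-bleach image and a distant region, then fit radial profiles to the diffusion equation, starting from the first post-bleach frame. As a rough check, D = 0.224r²/t½, where r is the bleach radius.
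7. Measure five spots in each of three independently made gels per condition, reporting mean and SD across gels.

Practise on dextrans in buffer first, expecting roughly 90, 45 and 35 µm²/s. Also record gel-to-bath intensity ratios, since your release model may need partition coefficients.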